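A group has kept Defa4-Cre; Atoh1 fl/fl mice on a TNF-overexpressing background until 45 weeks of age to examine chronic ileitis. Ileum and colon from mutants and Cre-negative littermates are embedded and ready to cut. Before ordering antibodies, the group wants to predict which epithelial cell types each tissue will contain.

Constitutive Cre keeps acting throughout life, and deletion is permanent. Any recombined cell that persists as a stem cell could therefore found a crypt unable to make Atoh1-dependent lineages. Such crypts would accumulate only where the driver operates.

This mechanism is untested, but it fits the limited evidence. At 45 weeks, predict enterocyte-dominated ileum depleted of Paneth, goblet, and enteroendocrine cells, with colonic lineages intact. Lysozyme alone would miss this, so also count MUC2-positive and chromogranin A-positive cells against littermates at this age, using colon as their staining control.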